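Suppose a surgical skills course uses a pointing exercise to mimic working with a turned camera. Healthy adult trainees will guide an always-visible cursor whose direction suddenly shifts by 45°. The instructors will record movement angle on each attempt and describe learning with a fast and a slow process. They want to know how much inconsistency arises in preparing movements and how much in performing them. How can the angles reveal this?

Begin with one attempt. Its angle is y = cᵀx + ε, where x holds the fast and slow states, c = (1, 1)ᵀ, and execution noise ε has variance σ². Given required compensation r, diagonal retention matrix A, error sensitivities b and planning noise η, learning follows

x(next) = Ax + b(r − y) + η.

Writing F = A − bcᵀ and calling the planning covariance Q, the state mean and covariance become

μ(next) = Fμ + br,

Σ(next) = FΣFᵀ + σ²bbᵀ + Q.

Movement variance is therefore cᵀΣc + σ², and lag-one autocovariance is cᵀFΣc − σ²cᵀb. Either noise raises variance, but planning noise lifts autocovariance while execution noise lowers it.

Notice that r appears in neither expression. Constant noise thus predicts no change at onset, although it describes mean learning adequately. In this kind of pointing, variance and group-mean autocovariance both rise, which argues for changing Q.

That gives the essential step. Set Q = diag(s² + κ²(m² + P), s²), where s² is shared planning variance and κ is fitted. Take m and P from the fast entries of μ and Σ above, never from estimates conditioned on observed angles. The sum m² + P is the fast state's expected square. This choice of driver is provisional, because errors are large at the same stage.

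Since ε enters both output and update, evaluate the likelihood with a generalized Kalman filter, a usable choice whose superiority to standard filtering remains unshown. Check it against the likelihood from the full output covariance matrix. If you add a fraction of ε that trainees discount, trust it only at group level.

Finally, compare predictions with residual variance and autocovariance in 21-trial moving windows averaged over trainees, because AIC leaves the noise source ambiguous. Retain constant noise if it matches both. Vary σ² if variance climbs as autocovariance falls. If they climb together, vary Q, trying fast-state and error scaling in turn.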